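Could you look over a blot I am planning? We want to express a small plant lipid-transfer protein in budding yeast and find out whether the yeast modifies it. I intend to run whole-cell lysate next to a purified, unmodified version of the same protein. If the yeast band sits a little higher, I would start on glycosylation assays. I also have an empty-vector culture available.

Add a lane of purified protein mixed into empty-vector lysate, matched to your sample in buffer, cell density and loaded volume. Run the same amount of pure protein beside it, starting at 500 ng, plus empty-vector lysate alone.

In E. coli, whole-cell lysate slows the small protein CfaB relative to its purified form. Whether yeast lysate slows yours is unsettled, so allow for it, because an offset from pure protein alone does not show modification. Judge your band against the mixture, and pursue glycosylation only if it still runs higher.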